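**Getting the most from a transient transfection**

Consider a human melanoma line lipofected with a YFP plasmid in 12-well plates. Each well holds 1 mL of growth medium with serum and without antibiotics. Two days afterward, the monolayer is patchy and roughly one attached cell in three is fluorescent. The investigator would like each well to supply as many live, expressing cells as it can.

A sensitive line can lose half or more of its cells to lipofection-induced apoptosis, even in this mild medium. Scoring the monolayer alone overlooks them. Inhibiting caspases addresses the death directly and can improve the expressing fraction as well.

Supplement each well with 2 µL of 50 mM Q-VD-OPh in DMSO, giving 100 µM of this pan-caspase inhibitor. Wait 20 minutes, then apply the complexes. **The inhibitor must stay in the medium**, including fresh feeds, for 48 hours or until an earlier readout. Longer cultures may then be washed twice and fed normally.

Because the benefit is documented in very few cancer lines, verify it in triplicate against solvent-matched transfections and untransfected cells. Use 10 or 30 µM if either works equally well. Harvest detached and adherent cells together, stain with an exclusion dye, and calculate yield as cell number × fraction alive × fraction of live cells fluorescing.

The treatment is unsuitable for research on caspase-dependent processes and is unproven in primary cells. Signaling results need caution, since survivors may remain stressed.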